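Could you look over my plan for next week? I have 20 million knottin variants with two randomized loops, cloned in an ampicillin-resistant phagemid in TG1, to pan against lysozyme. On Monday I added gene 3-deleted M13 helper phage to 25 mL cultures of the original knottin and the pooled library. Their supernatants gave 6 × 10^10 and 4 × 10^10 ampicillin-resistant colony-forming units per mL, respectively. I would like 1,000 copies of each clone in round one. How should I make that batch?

A hasty verdict based on the randomized, disulfide-bonded scaffold would have you rebuild a production system that works. Such libraries sometimes yield several logs less than their parent after superinfection, possibly because harmful variants spread between cells through F pili. The remedy then is to electroporate the plasmid pool into F-negative cells already carrying the helper. However, you tested the pooled library itself, and it nearly matched the parent. Keep Monday's procedure.

1. Inoculate enough cells to cover the library many times over, and grow them to mid-log phase at 37°C.
2. Add helper at the same ratio, allow infection, and repeat your overnight selection and growth conditions.
3. Clear the supernatant and titer it on TG1.
4. Calculate copies per clone as titer × volume / clone count. At Monday's yield, 0.5 mL supplies an average of 1,000.
5. Buffer and block the supernatant, then pan.

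Titer does not establish folding or display, so assess those separately. An extra electroporation would risk losing clones for no demonstrated benefit.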